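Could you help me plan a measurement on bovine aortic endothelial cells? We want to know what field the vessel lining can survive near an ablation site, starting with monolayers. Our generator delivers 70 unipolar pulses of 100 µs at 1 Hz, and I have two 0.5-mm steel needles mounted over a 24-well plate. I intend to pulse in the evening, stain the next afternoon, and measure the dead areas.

Change your cathode and your schedule first.

1. Pair one needle, as anode, with a 1.2-mm cathode, leaving 2.2 mm between centers. At your pulse length, bubbles can accumulate over a slender cathode and shift the field in ways you cannot calculate afterward.
2. Pulse in the morning and add propidium 2–4 hours later. By the next afternoon, shedding and repopulation may have narrowed the lesion. Losing 20% of the radius would make your cells seem about 25% more resistant.
3. Use medium with 25 mM HEPES, and aim for a border 0.3–1 mm from the anode.
4. Record its distance r from the anode center, perpendicular to the anode–cathode line.
5. Simulate your exact geometry at 1 V. The field at r, 5 µm above the surface, times your voltage is the lethal threshold for this train.

Other groups' outcomes are mixed, and those dimensions are only a starting point. Check for bubbling at maximum voltage, find when lesions peak after resealing over 24 hours, and see whether two voltages give one threshold. Intact vessels will need their own validation.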